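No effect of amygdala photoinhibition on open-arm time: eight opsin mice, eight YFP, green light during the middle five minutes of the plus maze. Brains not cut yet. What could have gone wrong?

My best bet is missed or weak inhibition, though the null could be real. Check these before perfusing:

- Light or expression may be inadequate. Measure output through a spare implant, aiming for 5 to 10 mW per side for Arch or halorhodopsin.
- Open-arm exploration often collapses after five minutes, masking effects. Plot both groups by minute, and if so, try an open field with light from the start.
- Inhibition may fade. An effect confined to the first minute argues for shorter epochs.
- Amygdala populations can have opposing effects. If everything else checks out, target one projection, such as basolateral amygdala to ventral hippocampus.

Perfuse 90 minutes after a stressor with light on, so the same sections show c-Fos suppression, expression and fiber placement. Exclude misses blind to behavior.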